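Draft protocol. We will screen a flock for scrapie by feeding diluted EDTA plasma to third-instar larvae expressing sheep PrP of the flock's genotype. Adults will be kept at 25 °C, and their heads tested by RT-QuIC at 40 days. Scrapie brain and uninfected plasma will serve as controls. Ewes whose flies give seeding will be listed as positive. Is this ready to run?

Comments. A species barrier is the natural worry, but flies and donors share the same PrP.

However, the positive control and the unknowns are different materials. Success with one shows little about detecting the other. Here brain could pass every run while infected ewes go unlisted.

In deer PrP flies, infected blood speeds climbing decline and death without detectable seeding, possibly because its prions are too few or propagate differently. Thinner evidence points the same way for sheep plasma, so judge these samples by phenotype.

1. Feed 250 microlitres of 1:100 plasma to PrP and non-PrP larvae carrying the same driver.
2. Include buffer and matched plasma from uninfected and confirmed infected sheep.
3. Test climbing repeatedly in three vials of 15 age-matched, mated females, and record deaths three times weekly.
4. Call a sample presumptively positive if only PrP flies decline significantly faster than with uninfected plasma, even when RT-QuIC is negative. Confirm it in material from the ewe.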